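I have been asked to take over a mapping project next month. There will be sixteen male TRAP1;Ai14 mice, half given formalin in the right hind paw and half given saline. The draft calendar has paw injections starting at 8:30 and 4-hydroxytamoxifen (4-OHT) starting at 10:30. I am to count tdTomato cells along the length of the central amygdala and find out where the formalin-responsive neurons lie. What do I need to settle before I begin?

The gap between 8:30 and 10:30 is what catches my eye. It was presumably chosen to match peak Fos, but at two hours a saline injection in the paw is enough to raise central amygdala labeling in male TRAP1 mice. My map could end up including neurons that would respond to any injection, and I would have no way to pick them out afterward.

What I need is contrast over saline. Five hours gives me that, because saline labeling has dropped to about the unstimulated level and formalin labeling remains well above it. Nobody has established whether early and late doses catch different formalin-activated neurons, so I will state the delay on the map.

The eight saline mice need the same wait as the eight formalin mice. I will alternate treatments, log each injection time, and count matched sections blind. Each mouse will contribute one value per level, so my sample size is eight per group.

I am leaving the paw injections at 8:30 and moving the first 4-OHT dose to 13:30.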